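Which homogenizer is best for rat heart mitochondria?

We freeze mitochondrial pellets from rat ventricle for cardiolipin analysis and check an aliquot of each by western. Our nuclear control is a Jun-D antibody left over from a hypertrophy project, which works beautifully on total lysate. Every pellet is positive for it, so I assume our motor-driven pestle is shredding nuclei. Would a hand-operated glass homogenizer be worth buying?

Buy a histone H3 antibody first. Good performance on total lysate cannot tell you whether a protein stays in one compartment. Jun-D and c-Jun both occur in mitochondria in certain human cells, such as HepG2, even when the fraction has no detectable H3. This may vary with cell type, and I cannot say whether it holds for rat ventricle. For now, your blot leaves purity undecided.

You can settle it with saved nuclear, cytosolic and mitochondrial material. Load 20 µg of each and detect H3, VDAC1 and a cytosolic protein such as tubulin. H3 migrates around 17 kDa, so avoid running the front off and use 0.2 µm membrane. It must be intense in the nuclear sample for a blank elsewhere to count.

A VDAC1-rich pellet with little cytosolic marker and virtually no H3 after prolonged exposure passes, even with Jun-D present. In that case, keep your homogenizer. If H3 comes up plainly, gentler disruption or a repeated clearing spin is justified. Avoid substituting STAT3 or CREB, as both have also been reported in mitochondria.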